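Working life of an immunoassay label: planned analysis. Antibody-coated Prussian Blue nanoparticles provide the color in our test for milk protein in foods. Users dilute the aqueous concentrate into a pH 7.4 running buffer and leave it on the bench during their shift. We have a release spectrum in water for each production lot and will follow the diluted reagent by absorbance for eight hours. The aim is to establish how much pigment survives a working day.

The baseline for each vial will be its own absorbance in running buffer, obtained less than a minute after dilution. Release spectra cannot fill this role. On entering pH 7.4, Prussian Blue typically gives up around a fifth of its peak height in seconds, and the peak moves toward the blue. The pigment is still present, and restoring the original pH reverses the effect. A comparison with water could therefore fail a sound lot.

The analyst will zero the instrument on running buffer at bench temperature and hold the wavelength at the maximum in buffer, expected near 685–690 nm. Surviving pigment will be reported as 100 × (current absorbance / baseline absorbance). The pH will be verified during the shift, and any alternative buffer will receive a separate baseline.

An antibody coating may alter the size of the initial step, so the opening minutes will be sampled closely. A slow decline supports using the first reading, while a steep one will require extrapolation to the moment of dilution. The result will not address antibody activity or damage already present in the concentrate.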